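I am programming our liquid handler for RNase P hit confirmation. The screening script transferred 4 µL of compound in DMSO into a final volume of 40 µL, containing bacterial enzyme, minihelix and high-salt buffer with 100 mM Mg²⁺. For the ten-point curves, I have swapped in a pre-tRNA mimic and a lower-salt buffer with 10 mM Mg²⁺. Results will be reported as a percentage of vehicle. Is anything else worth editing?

Change the transfer step. It delivers 10% DMSO, which suits the salty minihelix reaction but is about five times what the mimic reaction may bear. Reporting percentages of vehicle would disguise the lost activity. Have the robot prepare a compound-free pilot spanning 0 to 10%, including 0.5, 1 and 2%, since the cutoff differs among systems. If initial rates drop above 2%, cap transfers at 0.8 µL and use stronger stocks. Alternatively, prepare PEG 200 stocks from solid, check solubility, and rerun the pilot with PEG. Reserve solvent-free wells in every layout.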